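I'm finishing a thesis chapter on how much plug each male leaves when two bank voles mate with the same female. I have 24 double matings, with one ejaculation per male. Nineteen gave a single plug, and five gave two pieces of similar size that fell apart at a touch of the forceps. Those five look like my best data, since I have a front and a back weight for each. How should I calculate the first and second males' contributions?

Those five cannot give you individual contributions. An easy separation does not show that each piece came from one male. In bank voles, the front piece can be a mixture, while the back piece contains just part of the second male's deposit. Using the two weights would overstate what remained from the first male and understate the second male's plug by the same unknown amount. Nor can they tell you how much of the first plug was lost.

Tabulate the positions, weights and totals, but leave both males' masses missing, and state that five cases were excluded from that analysis. Keep them when describing retention, noting that it is unconfirmed. Your intact plugs are probably mostly from second males, although fused plugs occur and only labelling would confirm their origin.

For plug size, give each male at least a week off, pair him alone with a new female, and weigh the result. You could instead use seminal vesicle mass if it predicts single-mating plug mass in your animals. Don't attempt a fixed adjustment, as the evidence is too sparse to supply one.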